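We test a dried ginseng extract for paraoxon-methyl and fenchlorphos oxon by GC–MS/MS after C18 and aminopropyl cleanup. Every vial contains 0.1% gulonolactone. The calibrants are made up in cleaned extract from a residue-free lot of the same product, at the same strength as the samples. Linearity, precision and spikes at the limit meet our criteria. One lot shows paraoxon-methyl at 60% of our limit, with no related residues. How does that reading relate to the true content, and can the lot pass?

A peak area reflects both the amount of analyte and the solution in which it was injected. Write the sample area as S = k × p × c, where c is the true level, p is the fraction surviving preparation, and k is the response per unit concentration in extract. Dividing by the calibration slope k₀ gives

reading = c × p × k/k₀.

Trouble arises when k₀ comes from solvent standards. For these two oxons in herbal extracts, k/k₀ can then be about one half, even with gulonolactone in every vial. Limited evidence suggests that protectant and matrix together cause the suppression. Under that calibration, a reading at 60% of the limit would mean holding the lot.

Here, however, the calibrants contain the same extract and protectant as the samples. Any suppression acts on both, so k/k₀ is close to one and the reading reduces to c × p. The passing spikes show that p is acceptable.

Report the result as measured and pass the lot on this test. Doubling it would correct for the same effect twice.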